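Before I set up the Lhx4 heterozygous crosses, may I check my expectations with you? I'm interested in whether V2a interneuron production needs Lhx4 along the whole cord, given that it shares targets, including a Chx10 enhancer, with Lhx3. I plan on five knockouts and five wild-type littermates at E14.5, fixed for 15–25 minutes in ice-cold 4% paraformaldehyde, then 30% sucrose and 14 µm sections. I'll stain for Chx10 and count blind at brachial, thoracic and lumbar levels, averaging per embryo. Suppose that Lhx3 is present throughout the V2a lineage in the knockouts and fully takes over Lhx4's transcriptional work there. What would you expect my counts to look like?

Consider what a prospective V2a cell experiences in your knockout. It leaves the cycle with Lhx3 already present, and Lhx3 occupies the Chx10 enhancer and the other shared targets. On your assumption, it never encounters a shortfall, so it switches on Chx10, migrates and survives on schedule. Lhx4 loss has serious consequences around birth, but at E14.5 the embryo is still supported by the placenta.

Could the cell stop being countable before you collect it? Some V2a neurons reduce Chx10 as they mature, but this would have to differ between genotypes to distort your comparison, and full compensation gives it no reason to. During a prompt, cold dissection, its nuclear Chx10 should change little. Your short fixation suits transcription factor staining, although penetration could be limiting in an intact trunk. With the cord exposed and littermates processed together, any loss should be small and shared.

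I would expect essentially the same Chx10 counts in knockouts and wild types at brachial, thoracic and lumbar levels, with ratios near 1, even though absolute numbers may differ between levels. That would mean Lhx4 is dispensable for V2a production when Lhx3 is present, while leaving open that it normally contributes. Your crosses can go ahead as planned.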